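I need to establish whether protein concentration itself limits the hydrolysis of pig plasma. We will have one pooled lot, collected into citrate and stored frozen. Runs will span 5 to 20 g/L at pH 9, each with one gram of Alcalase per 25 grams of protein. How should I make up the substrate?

Running short of enzyme at high loadings is the obvious fear, but the dose rises with the protein. What bothers me is that the stock is a mixture, and one ingredient can blunt another's response. In seawater extracts, negatively charged surfactants hide positively charged ones from a dye test, probably by pairing with them.

Here the plasma's small solutes would climb along with its protein. They could depress every run and produce a decline that I would mistake for substrate inhibition. They do so in citrated bovine plasma, where even 5 g/L reads about a third low, although pig plasma needs its own check.

I will therefore dialyse first, cold, with a 14 kDa cutoff, until the water remains around 1 µS/cm. Then I will assay protein again and build the series from that value. Untreated plasma goes alongside at both extremes, and any trend that dialysis abolishes cannot be credited to protein concentration.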